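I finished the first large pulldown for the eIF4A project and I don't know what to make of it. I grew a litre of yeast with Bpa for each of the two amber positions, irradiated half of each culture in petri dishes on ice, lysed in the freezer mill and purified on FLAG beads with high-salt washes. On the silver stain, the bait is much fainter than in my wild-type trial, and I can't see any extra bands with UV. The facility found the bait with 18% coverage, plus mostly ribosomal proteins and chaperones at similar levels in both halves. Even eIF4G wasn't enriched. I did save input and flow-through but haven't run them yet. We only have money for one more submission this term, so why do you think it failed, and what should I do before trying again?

Most likely you had too little full-length bait. Amber suppression often gives a small fraction of wild-type yield, only a few percent of that may crosslink, and untagged endogenous eIF4A competes for partners. Ribosomal proteins and chaperones are normal FLAG background, and silver can miss real adducts, so your sites may still be fine.

Hold the submission and blot the input, flow-through and any remaining eluate for FLAG, beside wild type. Weak input means poor expression, so try fresh transformants under selection with 1 to 2 mM Bpa, checking that expression depends on it. Bait in the flow-through calls for more beads or longer binding. If it left the lysate but never eluted, boil the beads. An N-terminal tag also captures truncated protein, so move it to the C terminus if necessary.

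If you used a LEU2 vector, check the sequence just upstream of the marker for a leucine tRNA gene. On pESC-LEU this can greatly reduce Bpa incorporation, though other vectors may differ. If it's there, delete it (the HpaI to SfoI segment in pESC-LEU) or switch markers, and compare one amber construct on both backbones.

If bait recovery is reasonable, suspect the UV dose, since dense yeast shields itself. Using 50 mL cultures, irradiate washed cells in a layer 2 mm deep at 365 nm for 0, 15, 30 and 60 minutes, then immunoprecipitate and blot for FLAG and eIF4G. If nothing shifts, screen several more positions at the eIF4G interface.

Submit only once a UV-dependent band is reproducible. Then scale up the best site and send gel slices from above the bait, with matching no-UV slices, to cut the background.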